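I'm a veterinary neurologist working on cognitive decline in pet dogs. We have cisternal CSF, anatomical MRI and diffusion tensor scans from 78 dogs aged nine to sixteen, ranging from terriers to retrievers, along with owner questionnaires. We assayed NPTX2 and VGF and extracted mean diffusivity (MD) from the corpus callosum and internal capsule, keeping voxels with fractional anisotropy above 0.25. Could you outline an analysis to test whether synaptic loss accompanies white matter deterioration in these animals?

A quick regression could credit synaptic loss with a slope that comes from ventricular size. Old dogs differ greatly in how large their ventricles are. A larger fluid space may lower protein concentrations, and it can also put more CSF into voxels labeled as white matter. Because water diffuses about four times faster in CSF, a voxel can have inflated MD and still pass your anisotropy cutoff. Adding white matter volume as a covariate would not rule this out.

I would work in this order:

1. Outline the ventricles and the cranial cavity on every anatomical scan. Inspect the outlines yourself, particularly if the software was built for humans.
2. Regress total ventricular volume on intracranial volume. Divide the residuals by their standard deviation to obtain V, which expresses how large a dog's ventricles are for its head.
3. Plot V against both proteins and both tracts' MD. Falling protein and rising MD would be the warning pattern.
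4. Fit MD ~ protein + age + sex + skull type, then add V, keeping exactly the same dogs. This is the decisive step. Do all four protein and tract combinations, since one protein's result cannot vouch for the other.
5. Present each pair of coefficients with confidence intervals and calculate 1 − (coefficient after V / coefficient before V). An unchanged estimate that merely loses significance suggests lost precision.
6. Repeat after removing dogs whose questionnaires indicate cognitive dysfunction.

Where the estimate persists, you have an association independent of ventricular size. Where much of it disappears, write that these data cannot separate it from ventricular enlargement. Avoid calling it an artifact, because true brain atrophy enlarges ventricles too.

The support for this precaution is slim and comes from people. Your plots and refits will show whether it matters in dogs, and eroding the tract masks will help you probe fluid contamination.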